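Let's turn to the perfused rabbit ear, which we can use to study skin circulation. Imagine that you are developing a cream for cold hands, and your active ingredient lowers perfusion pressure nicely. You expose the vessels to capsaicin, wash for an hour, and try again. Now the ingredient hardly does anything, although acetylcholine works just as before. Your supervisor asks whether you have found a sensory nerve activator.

You can't say yet. Capsaicin makes nerves release calcitonin gene-related peptide, and that can almost switch off stimulated endothelial nitric oxide. Why does acetylcholine still work? Prostanoids step in. Your ingredient may have no such backup.

We know this only from rat mesentery, so test it in companion ears. Block prostanoids with 10 micromolar indomethacin, disable hyperpolarization with 70 millimolar potassium chloride, and then give acetylcholine. If capsaicin-treated ears now relax less than vehicle controls, yet respond normally to a nitric oxide donor, your treatment affected the endothelium too.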